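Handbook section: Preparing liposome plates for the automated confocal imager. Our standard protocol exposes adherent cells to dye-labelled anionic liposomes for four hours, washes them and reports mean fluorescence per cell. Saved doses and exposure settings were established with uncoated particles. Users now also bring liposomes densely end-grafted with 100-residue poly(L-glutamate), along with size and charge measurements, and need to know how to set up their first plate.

1. Put bare liposomes on the same plate as every new polymer or attachment format, because matching charge does not predict binding. Dense poly(L-glutamate) grafts can cut association to a tenth of bare, whereas adsorption over poly(L-arginine) can multiply it by ten. Both figures derive from a single ovarian cancer line. Grafting can also increase uptake, as with lipid-anchored hyaluronan in CD44-rich liver cancer cells.
2. Plate grafted particles at 1, 3, 10 and 20 times the standard dose, since the saved dose may give faint images.
3. Include untreated cells and hold imaging settings constant, so that autofluorescence can be subtracted.
4. Divide each net intensity by dose and particle brightness. Within the linear range, the grafted value divided by the bare value is r, the relative association. It includes both surface-bound and internalized particles.
5. Interpolate a working dose near 1/r times the standard, checking viability and wash background because extra lipid can compromise either.
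6. Change to bare or layered particles if intensity levels off too low, since more material will not help.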